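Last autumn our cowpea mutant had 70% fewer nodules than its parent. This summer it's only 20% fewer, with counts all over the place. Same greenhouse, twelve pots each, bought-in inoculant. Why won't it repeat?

The likeliest explanation is that summer conditions held back the parent and added noise, narrowing the gap. Check the actual counts from both runs first. If the parent fell, suspect heat, inoculant or nitrogen. If the mutant rose, suspect different rhizobia or a defect that depends on the environment.

Heat and uneven drying come first. Cowpea likes warmth, but dark pots in sun can approach 40 °C, which impairs nodulation. See whether low counts follow the sunny edge of the bench, and measure pot temperature in midafternoon. Use white or shaded pots, water evenly, and aim for roots at 25 to 30 °C.

The inoculant is next, because an old or warmly stored packet loses viability, and a new one may contain different strains. Sparse crown nodules with scattered ones on the laterals suggest a weak dose. Use a fresh culture of one known cowpea Bradyrhizobium, at roughly ten million cells per seedling. Cowpea also nodulates with many stray bradyrhizobia, which uninoculated pots will reveal.

A changed potting mix or feed could also be responsible, especially as compost and slow-release fertilizer supply nitrogen faster in warmth. Uninoculated plants that stay green without nodules would give this away. Washed sand and vermiculite with nitrogen-free feed removes the problem.

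If you used a new seed lot and the mutant counts fall into low and parent-like groups, genotype those plants for a mix-up or segregation before doing anything else.

For the repeat, use twelve pots per genotype in randomized pairs, plus four uninoculated pots of each. Run one set in the greenhouse and another in a chamber at autumn-like settings, with the same seed and inoculum. Harvest at four weeks and record root dry weight too, since bigger plants carry more nodules. Without a chamber, repeat in autumn with a temperature logger. If the parent nodulates well in both conditions and the gap still changes, you probably have a conditional phenotype worth following up.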